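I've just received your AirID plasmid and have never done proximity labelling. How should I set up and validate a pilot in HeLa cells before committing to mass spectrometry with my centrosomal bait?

Start with a small imaging and blotting pilot to show that the fusion reaches the centrosome and labels it. Keep expression low, because excess bait spills into the cytoplasm and can form aggregates or extra centrioles.

1. Make N- and C-terminal fusions with an epitope tag and a flexible linker of 10 to 15 residues. Transient transfection is fine for choosing an orientation, but use a stable, preferably doxycycline-inducible line for mass spectrometry.
2. Include parental cells, the fusion without added biotin, and free AirID at similar expression.
3. Seed six-well plates with coverslips, induce for about 24 hours, and try 50 µM biotin for 1, 3, 6 and 16 hours. DMEM is convenient because it contains no biotin beyond that in the serum.
4. Fix in methanol at −20 °C for 10 minutes. Stain with anti-tag, anti-gamma-tubulin and fluorescent streptavidin. Look for one or two coincident foci and normal spindles. Some mitochondrial streptavidin staining is expected.
5. Lyse parallel wells in RIPA, sonicate, and blot 20 µg with streptavidin-HRP and anti-tag. Block with BSA, since milk contains biotin. Expect self-labelling of the fusion, extra bands and endogenous bands near 75 and 130 kDa. Free AirID may show no streptavidin band at its own size even when active, so judge that control by its tag and its labelling of other proteins. Choose the shortest time giving clear centrosomal labelling.
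6. Try a pulldown with 1 mg of lysate and 30 µL of magnetic streptavidin beads. Wash cells three times in PBS before lysis, as free biotin competes for binding. Elute at 95 °C in sample buffer with 2 mM biotin and blot for a known neighbour.

If localisation is poor, lower expression or switch terminus. If labelling is weak, extend the incubation, but trust imaging over a modest blot because centrosomes contain very little protein. TurboID is better if you need a window of minutes.

Proceed once localisation is right and the known neighbour is enriched over free AirID. A sensible starting scale is two to four 15 cm dishes per sample, in biological triplicate.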